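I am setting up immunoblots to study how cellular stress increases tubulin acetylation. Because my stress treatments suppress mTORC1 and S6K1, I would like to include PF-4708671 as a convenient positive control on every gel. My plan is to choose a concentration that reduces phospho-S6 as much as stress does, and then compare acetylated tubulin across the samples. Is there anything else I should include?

Use a stress treatment as your positive control, because this drug will probably reduce acetylation. Matching phospho-S6 hides a difference in the kinase itself: stress decreases its Thr389 phosphorylation, while PF-4708671 increases it. That may remove the dephosphorylated S6K1 thought to promote acetylation, even with total protein unchanged. Run the drug as its own condition across doses and times, with vehicle controls, and measure phospho-Thr389, phospho-S6 and acetylated tubulin against their totals. Look for the first to rise as the others decline. Evidence is still sparse, so confirm this in your cells.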